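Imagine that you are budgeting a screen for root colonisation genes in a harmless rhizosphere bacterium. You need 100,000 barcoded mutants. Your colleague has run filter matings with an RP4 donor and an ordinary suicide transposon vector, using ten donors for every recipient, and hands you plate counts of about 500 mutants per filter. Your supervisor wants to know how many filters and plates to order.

You could divide and order two hundred filters. But that treats the yield as fixed, when your donors may be killing the cells you want. Wild RP4 makes an entry-exclusion protein in its new host, which discourages repeat mating. Your vector leaves that gene behind, so recipients get engaged again and again.

Before you order, put that gene, trbK, inside the transposon, with expression signals your recipient recognises. It has to arrive and be expressed to help. Remember that it also stays, so check whether it affects fitness on roots.

We don't know how widely protection works across species, so try both vectors at one and ten donors per recipient, three times each, with the same recipient input and mating time. Select against donors, and compare live recipients with a filter that had no donors. Does survival sink with crowding and come back with trbK? Then you have lethal zygosis. If survival was already good, expect less help.

Now take your best count of unique barcodes per filter and divide 100,000 by that. Add a margin, and place your order.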